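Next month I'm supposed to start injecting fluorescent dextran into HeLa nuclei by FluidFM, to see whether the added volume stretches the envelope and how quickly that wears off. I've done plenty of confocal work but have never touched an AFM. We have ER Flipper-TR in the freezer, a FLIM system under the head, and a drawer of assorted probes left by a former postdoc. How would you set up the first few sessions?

I'd learn force control, injection and FLIM separately, then combine them, with an experienced AFM user beside you on day one. Sort the drawer now, in case you need to order or have probes milled. You want sharpened cylindrical FluidFM probes of about 2 N/m, with a 1 µm aperture and a 50° bevel. Pyramidal nanosyringes are fine for practice, but withdrawing one can raise envelope and ER lifetimes further, probably by stressing the cell again, which would confound your recovery curve. Tipless micropipettes won't penetrate, and previously filled probes are often clogged.

1. Learn the mechanics with a spare probe. Practise laser alignment, calibration and approaching glass, then take force curves on HeLa cells at about 50% confluence in glass-bottomed dishes.

2. Establish the imaging. Stain with 1 µM ER Flipper-TR for 15 to 30 minutes, excite near 488 nm at 20 MHz, and collect around 575 to 625 nm. Follow untouched cells for ten minutes at stable temperature, since your effect may be only 0.1 ns.

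3. Practise injecting. Use about 1 mg/mL dextran of 70 kDa or larger so that it stays nuclear, with a blue or far-red label checked for bleed-through. Filter it in a potassium-based buffer and fill the probe before immersion. Approach at 1 µm/s, raising the setpoint from about 50 nN towards 150 nN, or higher only if needed, and look for force drops marking puncture. Start around 20 to 50 mbar for a few seconds and adjust until the nucleus fills without blebbing.

4. Combine them. Take three baseline frames, insert the tip, and image before and after injecting. Withdraw, then image immediately, every 15 to 30 seconds for two minutes, and every minute to ten. Include untouched neighbours and puncture-only cells with the same hold time and retraction speed, because the tip itself loads the envelope. If lifetime jumps on withdrawal, don't count that as swelling or fit it as relaxation. Measure nuclear size too, aiming initially for a 5 to 10% volume increase.

If nothing enters, check flow away from the cell: no dye suggests a clog or bubble, while good flow suggests you need deeper penetration. Cytoplasmic dextran means a miss or a leak, so exclude those cells, as leakage can mimic relaxation. Above all, keep a filled probe wet, because dried salt quickly blocks it.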